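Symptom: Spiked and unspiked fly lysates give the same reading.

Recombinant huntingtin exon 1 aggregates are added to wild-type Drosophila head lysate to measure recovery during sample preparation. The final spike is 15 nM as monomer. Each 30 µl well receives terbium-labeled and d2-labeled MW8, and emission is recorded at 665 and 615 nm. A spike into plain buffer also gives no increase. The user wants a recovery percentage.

Raise the spike to about 500 nM final, and use 5 ng MW8-terbium with 50 ng MW8-d2, preserving the 1 ng and 10 ng used per 6 µl. This TR-FRET pair has a window of about two log units beginning near 40 nM, so 15 nM probably reads as blank even with perfect recovery. That threshold is not established for lysate, so titrate twofold in both lysate and buffer, then choose a concentration high in the proportional region. If the spike must stay small, switch to washed electrochemiluminescence, which reaches picomolar levels.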